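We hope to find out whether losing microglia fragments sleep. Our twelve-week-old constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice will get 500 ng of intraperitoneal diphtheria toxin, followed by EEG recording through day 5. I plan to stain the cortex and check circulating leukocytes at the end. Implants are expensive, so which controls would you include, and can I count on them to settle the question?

Plan on losing lung cells as well. In these mice, 500 ng depletes lung interstitial macrophages and some lung monocytes while reducing microglia, and a blood sample will not reveal that. At 50 ng, the interstitial macrophages disappear but microglia remain.

Record sleep at both doses, each with toxin-treated, receptor-negative littermates. In unimplanted companions, count lung interstitial macrophages (CD11b-positive, CD64-positive) at 24 hours, separating out CD64-negative monocytes and CD11c-high alveolar macrophages. Check that low-dose microglia are intact on days 3 and 5, and that high-dose microglia are reduced on day 5.

Can you count on this to settle it? No. The 50 ng group is the best starting point, but its reliability as a control has yet to be established. Fragmented sleep in that group, with normal sleep in littermates, would show that microglial loss is unnecessary, without proving a lung cause. Fragmentation only at 500 ng could still come from lost monocytes or more severe or prolonged lung depletion.

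Implant all four groups, and reserve any microglia-only claim until you have validated a more selective approach.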